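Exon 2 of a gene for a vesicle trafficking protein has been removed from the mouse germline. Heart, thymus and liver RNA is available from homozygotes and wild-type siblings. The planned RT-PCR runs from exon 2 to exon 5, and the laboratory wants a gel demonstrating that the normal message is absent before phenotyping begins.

Search for retrocopies first, and if any match the primers, identify products by digestion or sequence. The reason follows from what makes a band.

PCR amplifies any cDNA bearing both primer sites. A recent retrocopy, formed when spliced mRNA was reinserted as DNA, has those sites at the original spacing. Thus, band = parental product + products of transcribed copies. Deleting exon 2 removes only the first term, so a true null can look positive, as with mouse Rap1a. Junction primers and DNase leave the second term intact, and no-RT controls miss it. You must therefore separate the terms by sequence.

1. Search reference and alternative assemblies with the spliced mRNA for intronless matches, including within other genes' introns. Absence from expression databases does not prove silence. Lacking sequence resources, amplify genomic DNA, where a cDNA-sized product suggests a copy.

2. Align copies and parent, including untranslated regions. Choose a restriction site unique to the parental amplicon, or place primer 3' ends on differences.

3. Run cut and uncut products from both genotypes. Wild-type tissue expressing both sources should give fragments plus an uncut band, whereas a null loses the fragments. That loss is the decisive evidence. Confirm complete digestion with pure parental product, remembering that heteroduplexes can resist cutting.

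4. Sequence several clones from knockout bands, since multiple copies may contribute. Match variants to genomic loci to exclude polymerase errors. Parental sequence suggests contamination, misgenotyping or incomplete deletion.

5. Verify that amplification requires reverse transcriptase. Use cap-dependent 5' RACE to test whether a copy makes its own capped transcript.

6. Check for exon-skipped parental messages with primers outside the deletion.

Without a matching transcribed copy, expect blank knockout lanes. The evidence rests on endpoint PCR of one gene, leaving prevalence and RNA abundance unknown, so check your own target. Finding copy RNA establishes neither protein production nor compensation.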